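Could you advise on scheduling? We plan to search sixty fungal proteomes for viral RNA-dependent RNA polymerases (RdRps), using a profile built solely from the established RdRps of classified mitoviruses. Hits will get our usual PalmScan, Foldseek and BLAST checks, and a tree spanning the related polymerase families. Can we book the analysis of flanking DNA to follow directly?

Your schedule depends on a profile assigning family membership, and a profile recognises whatever went into it. If its examples span two families, both score well under one name. That has affected Pfam's PF05919 and PF00680, whose alignments have included reverse transcriptase relatives. With those, host proteins could swell your list, and you would need time to split each alignment by phylogeny, build separate profiles and keep hits favouring RdRp.

Your profile, however, contains only established viral RdRps, so there is no second group to separate. Even a clean profile's hits should be compared with reverse transcriptases, but your usual checks already do that. Search as planned, and book the flanking analysis next.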